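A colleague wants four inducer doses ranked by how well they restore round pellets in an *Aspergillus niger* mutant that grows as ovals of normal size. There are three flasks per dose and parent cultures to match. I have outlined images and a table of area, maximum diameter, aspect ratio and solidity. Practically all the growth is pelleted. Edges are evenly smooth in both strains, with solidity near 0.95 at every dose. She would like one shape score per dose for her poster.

Morphology number is the usual choice, so I only need to consider whether its ingredients could oppose each other. That happens when partial rescue brings normal surface hyphae back in patches. The outline roughens, solidity sinks, and the loss offsets the improving aspect ratio, leaving the score level despite recovery.

Here the edges are smooth and solidity matches the parent throughout. Nothing is available to cancel a change in aspect ratio, so the score will follow roundness, which is what she asked about. Its blindness to size is no obstacle either, as size is already normal. I will use it in the ordinary way.

1. I will make my routine check that the outlines fit single pellets, removing debris, touching objects and any mats by the same rules for every flask.
2. For each pellet, I will compute MN = 2√A × S / (√π × D × AR), where A is area, S is solidity, D is maximum diameter and AR is aspect ratio. The units must agree, so A will be in square millimetres and D in millimetres. A perfect circle scores 1.
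3. I will average within each flask, then obtain a mean and interval from the three flask values. Pellets sharing a flask are not independent replicates.
4. I will plot both strains against dose and calculate the difference between mutant and parent at each dose, with its interval.
5. I will rank from the smallest absolute difference to the largest, compare adjacent doses, and mark as tied any that the data cannot separate. I will also say whether the best dose still falls short of the parent.

She can have a single morphology number panel, with a representative pellet pictured beneath each dose.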